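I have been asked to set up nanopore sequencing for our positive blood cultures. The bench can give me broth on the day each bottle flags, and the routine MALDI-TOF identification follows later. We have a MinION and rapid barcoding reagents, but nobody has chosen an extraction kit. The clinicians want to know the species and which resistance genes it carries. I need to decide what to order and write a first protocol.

My instinct is to remove the human cells, but incubation has already made the DNA mostly microbial. With a host fraction h of 0.3–0.4, perfect depletion multiplies useful data by 1/(1−h), only about 1.6. It can also leave impure DNA that kills pores, costing me the entire run.

So I will put 1–1.5 mL of untreated broth straight into the QIAamp BiOstic Bacteremia kit, keeping its own pelleting, bead beating and inhibitor removal. I will add no spin, selective lysis or wash beforehand.

I will quantify by fluorometry and read both absorbance ratios. If A260/230 is below 2.2 or A260/280 is below 1.8, I will clean with 1.8× AMPure XP beads and remeasure, excluding anything still impure. Then I can pool about 12 samples at 200 ng each and discard human reads computationally.

The evidence that depletion is unnecessary is firmer than the evidence that it harms. I will pilot a few bottles with negative controls, measure h, watch pore survival and check identifications against MALDI-TOF. Phenotypic susceptibility testing stays.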